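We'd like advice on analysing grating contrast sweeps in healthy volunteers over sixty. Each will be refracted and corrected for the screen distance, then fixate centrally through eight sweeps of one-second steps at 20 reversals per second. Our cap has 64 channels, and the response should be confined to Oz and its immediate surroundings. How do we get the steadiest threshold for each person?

Age-related focusing difficulty would be the usual concern, but your optical correction covers that.

Consider instead that the signal occupies only a small part of your array. The sensors bordering such a source are useful noise monitors, since they record much the same background with less of the signal. Here those are the electrodes around Oz. Dilute them in a whole-head average and posterior noise remains, pushing thresholds upward in a way you might attribute to ageing.

Use them as a local reference, together with Oz. The shared noise removed can outweigh the response forfeited, improving z-scores and threshold reliability. Once bad channels are repaired and an average-referenced map shows a compact peak, subtract the mean of Oz, O1, O2, POz and Iz from all channels. Average the eight waveforms at each step, then score the 20 Hz amplitude against six bins on each side, skipping the adjacent ones. Take each threshold from the one electrode with the highest mean z over the more visible steps.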